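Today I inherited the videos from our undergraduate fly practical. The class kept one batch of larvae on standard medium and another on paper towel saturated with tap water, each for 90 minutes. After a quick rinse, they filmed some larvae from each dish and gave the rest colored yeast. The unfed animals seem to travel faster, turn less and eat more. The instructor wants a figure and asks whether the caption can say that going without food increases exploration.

Most people would start by plotting fed against unfed and reading the difference as a response to starvation. Is there any reason for me not to?

There would be if the class had withheld protein using concentrated sugar. Ninety minutes on 20% sucrose leaves larvae thirsty too, and a short stay on water brings their crawling back to about normal without feeding them. Under those conditions, I couldn't use yeast appetite to explain movement, and each behavior would need its own rescue. But these larvae sat on towel saturated with water. Nothing was drawing water out of them, and they could drink throughout. The ordinary comparison is right, and I don't need a rehydration group.

First, I'll match each video and feeding score to its dish and treatment, then hide the treatment labels while I work.

Second, I'll convert pixels to millimeters and analyze the same time window in every video, applying one rule for dropping collisions and wall contacts.

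Third, I'll calculate speed as path length divided by elapsed time. For straightness, I'll divide the distance from start to finish by path length, using segments of equal duration.

Fourth, I'll average speed, straightness and yeast score within each dish, because larvae that shared a dish aren't independent replicates.

Fifth, I'll restore the labels, plot the dish averages, and give the unfed minus fed difference for each measure with its confidence interval.

Finally, I'll write the caption. If the numbers support the class's impression, it will read, "Larvae deprived of food for 90 minutes, with water available, crawled faster and straighter and ate more yeast." I won't single out protein, since the towel offered no food of any kind. The instructor's interpretation can then stand as proposed.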